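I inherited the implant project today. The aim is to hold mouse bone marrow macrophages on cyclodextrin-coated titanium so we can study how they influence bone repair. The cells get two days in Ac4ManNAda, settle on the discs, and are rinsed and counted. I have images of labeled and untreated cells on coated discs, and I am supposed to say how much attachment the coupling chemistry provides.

My labeled cells might stick better to anything. Adamantane labeling alone activates RAW 264.7 cells, raising CD11b and pushing CD86 and F-actin to around lipopolysaccharide-induced levels without nitric oxide. Whether marrow macrophages respond similarly needs checking. I'll measure those markers without cyclodextrin after vehicle, Ac4ManNAda, amantadine, ManNAc and Ac4ManNAc. A response to free tag but neither control sugar would implicate adamantane. For recognition, I'll subtract bare-disc from coated-disc counts within one labeled batch, confirming with amantadine-preblocked discs. For activation, I'll subtract untreated from labeled counts on bare titanium.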